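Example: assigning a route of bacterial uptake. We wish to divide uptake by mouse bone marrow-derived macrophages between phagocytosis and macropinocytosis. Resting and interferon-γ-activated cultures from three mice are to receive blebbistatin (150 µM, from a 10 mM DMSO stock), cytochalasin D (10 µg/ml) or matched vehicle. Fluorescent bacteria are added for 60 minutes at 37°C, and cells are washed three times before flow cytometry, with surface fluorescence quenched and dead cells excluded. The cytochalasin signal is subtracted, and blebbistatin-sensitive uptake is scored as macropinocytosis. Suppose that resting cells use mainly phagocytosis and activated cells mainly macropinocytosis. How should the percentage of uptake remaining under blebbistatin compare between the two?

Let's start with what the cytometer sees, which is fluorescence in live cells that the quencher cannot reach. Subtracting the cytochalasin signal leaves actin-dependent uptake by both routes, so separating them rests entirely on blebbistatin.

Could it block phagocytosis too? Myosin II helps contract and close macropinocytic ruffles, and it also assists some phagocytic cups. However, engulfing something as small as a bacterium is driven largely by receptor contact and actin polymerisation, so we would expect only a partial loss. To erase the contrast, phagocytosis would have to be about as sensitive as macropinocytosis, which is less likely. If activation caused no switch in route, we should see roughly the same fractional loss in both cultures.

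What else could give a signal? Blebbistatin is fluorescent and poorly soluble at 150 µM, so retained drug could masquerade as remaining uptake, particularly in a green channel. Cytochalasin subtraction would not remove that. After three washes it is unlikely to rival brightly labelled bacteria, and drug-treated cells without bacteria would give us the correction. The matched vehicle covers the 1.5% DMSO.

We therefore expect a clearly higher percentage of uptake remaining in resting cells, which should keep most of theirs, while activated cells fall much closer to the cytochalasin floor. For each state, we calculate 100 × (blebbistatin − cytochalasin)/(vehicle − cytochalasin). The split between routes is approximate, since a modest loss in resting cells could include some phagocytosis.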